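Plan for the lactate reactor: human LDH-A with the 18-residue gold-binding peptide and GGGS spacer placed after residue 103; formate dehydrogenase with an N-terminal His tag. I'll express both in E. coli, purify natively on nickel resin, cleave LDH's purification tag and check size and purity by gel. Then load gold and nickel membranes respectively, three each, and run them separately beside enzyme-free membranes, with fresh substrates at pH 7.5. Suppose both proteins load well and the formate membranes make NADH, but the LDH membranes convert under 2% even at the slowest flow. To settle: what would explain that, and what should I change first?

I'm looking for something that could leave LDH pure, full-length and able to bind gold, yet inactive. The gel and loading measurements don't test catalysis, and the formate membranes only vouch for a different protein. Nothing here shows that the LDH worked before loading.

A terminal tag is often tolerated, and LDH's purification tag is removed anyway, so I doubt that is responsible. The gold-binding peptide, though, is internal. Residue 103 lies in the mobile active-site loop, roughly residues 98 to 110, which closes over pyruvate and brings in Arg105 (106 counting the initial methionine) to polarize its carbonyl. Adding 22 residues almost beside that arginine is very likely to disrupt closure, and anchoring the loop to gold would restrict it further. The rest of the protein could still fold and purify normally.

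I also wonder about denaturation on gold or blocked access in the pores. Either could reduce activity, but with good loading of such a fast enzyme, I would expect partial losses to leave measurable conversion at the slowest flow. The insertion explains near-total failure better.

My reading is that the insertion has disabled the catalytic loop, so I would first move the peptide and spacer to a terminus. I'd try the C terminus with a flexible linker and confirm activity, since the N-terminal arm helps hold the tetramer together. Before recloning, I'd assay the existing fusion in solution with pyruvate and NADH beside wild-type LDH-A. I expect it to be nearly inactive already; only if it works would I turn to the immobilization conditions.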